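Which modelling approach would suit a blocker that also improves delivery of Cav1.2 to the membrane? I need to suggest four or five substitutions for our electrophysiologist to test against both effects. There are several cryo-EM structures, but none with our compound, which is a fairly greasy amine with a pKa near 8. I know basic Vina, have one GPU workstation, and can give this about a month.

I'd use ensemble docking followed by short membrane simulations, aiming for testable contacts. Modelling can suggest where the compound binds, but won't predict improved delivery.

Spend week one preparing three or four Cav1.2 structures, including those with pore-bound blockers and different conformations. Compare S6 side-chain orientations and check that the local density supports them, since Vina holds them fixed. Check your setup by redocking their ligands, then dock both protonated and neutral compound across the central cavity and fenestrations, especially III/IV. Use boxes around 25 Å, exhaustiveness 32 and several seeds. Choose by recurring contacts, since scores rank greasy ligands poorly.

In weeks two and three, build the pore domain in POPC with CHARMM-GUI and run three distinct poses in GROMACS, each for three replicates of 50 to 100 ns. Restrain the cut ends, check ligand parameters and discard poses that drift away. If setup stalls, docking plus published verapamil and diltiazem mutagenesis is a reasonable fallback, particularly around IIIS6 and IVS6.

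Finally, pick three persistent contacts, one that distinguishes competing poses and one nearby noncontact control. Include a fenestration contact of the neutral form if one recurs, since the residues that dominate block need not be those required for delivery. That appears true of mexiletine in Nav1.5, but needs testing in Cav1.2. Use alanine mostly, avoid the selectivity filter glutamates and check isoform numbering.

Have your electrophysiologist check baseline expression and gating, then measure concentration responses for acute block and overnight enhancement after washout. Losing both supports a shared site. Losing only block leaves that open, because delivery may depend on binding a different conformation.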